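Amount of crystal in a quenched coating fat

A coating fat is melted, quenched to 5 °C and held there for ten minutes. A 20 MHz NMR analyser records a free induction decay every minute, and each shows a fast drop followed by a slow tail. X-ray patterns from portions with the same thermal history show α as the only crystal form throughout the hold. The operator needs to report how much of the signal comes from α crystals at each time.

The usual approach is to fit the free induction decay with one function per phase, and its flaw appears when β or β′ crystals are present. A single damped sinc describes those crystals poorly, so the Gaussian intended for α collects the leftover signal and reports α that does not exist. Such samples need an added echo train and a fit with distributions confined to set ranges.

Here, diffraction shows only α for the whole hold. There is no β/β′ signal for the Gaussian to collect, so go ahead with the ordinary fit, using a term for each phase that is present.

1. Confirm that the tubes follow the same cooling history as the diffraction portions, and that the delay between scans lets the magnetisation recover.
2. Discard points within the receiver dead time, but keep time zero at the excitation pulse.
3. Fit each decay with S·exp[−½(t/T)²] + L·exp(−t/TL), keeping all four parameters positive. S is the α amplitude and L is the liquid amplitude. Leave out the β/β′ term.
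4. Inspect the residuals for systematic structure, especially over the first few tens of microseconds.
5. Check that T is roughly 11–13 µs. This corresponds to a second moment, 1/T², near 0.007 µs⁻². These guide values come from cocoa butter, so allow for some difference in another fat.
6. Calculate 100·S/(S + L) at each minute and report it as the percentage of proton signal from α crystals.
7. Repeat with replicate tubes and give the spread, particularly for early points with little solid.

Revisit this choice if the hold is lengthened or the fat is warmed, because α can then convert to more stable forms. A fitted T falling to 8–10 µs, or a new oscillation in the decay, is a reason to repeat the diffraction. For the hold described, the simple fit is appropriate.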